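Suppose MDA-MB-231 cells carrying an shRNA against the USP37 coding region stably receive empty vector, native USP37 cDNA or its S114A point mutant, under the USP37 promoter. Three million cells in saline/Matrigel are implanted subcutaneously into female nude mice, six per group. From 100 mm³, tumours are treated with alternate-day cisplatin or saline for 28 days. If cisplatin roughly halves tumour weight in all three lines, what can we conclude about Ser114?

The comparison tests Ser114 only if the tumours actually contain wild-type or mutant USP37. Your hairpin targets the coding region, and the native cDNA carries that same sequence, so its transcript will be silenced along with the endogenous one. The same applies to S114A, unless the mutation happens to disrupt the target site, in which case the two constructs would differ in expression as well as at Ser114. A strong promoter can sometimes outrun an shRNA, but the USP37 promoter is unlikely to do so. All three lines therefore probably remain depleted.

The result itself fits that explanation. Wild-type USP37 behaves like empty vector, so there is no rescue for the mutation to abolish. If USP37 protected these tumours and Ser114 were dispensable, both cDNA lines should respond less to cisplatin than the vector line. If Ser114 were required, only the wild-type line should be protected. Equal responses could also mean that USP37 has little influence at this cisplatin dose in this model, but without demonstrated re-expression or a non-targeting shRNA group, you can't distinguish that from failed rescue.

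You can conclude that cisplatin inhibits these tumours, but nothing about Ser114. Most likely you have compared three versions of the same knockdown. Blot the lines and any saved tumour tissue for USP37, then rebuild both cDNAs with several synonymous changes across the shRNA site, or use a hairpin against a 3′ UTR sequence absent from the constructs. Before using more mice, confirm that both proteins are expressed at similar, near-endogenous levels and that wild-type USP37 reverses the knockdown's effect on cisplatin sensitivity in culture. Include a non-targeting line in the repeat to show what full rescue should look like.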